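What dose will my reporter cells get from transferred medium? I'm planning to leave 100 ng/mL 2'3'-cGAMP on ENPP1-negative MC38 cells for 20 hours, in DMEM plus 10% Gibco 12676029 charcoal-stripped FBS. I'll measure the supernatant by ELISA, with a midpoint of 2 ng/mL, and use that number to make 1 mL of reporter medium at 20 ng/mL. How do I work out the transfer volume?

The supernatant contains your input minus overnight losses, and with those cells and that serum, very little is lost. Try the ELISA at 1:50 first. Loading it nearly neat in expectation of traces could saturate the assay, understate the concentration and make you transfer too much. Use volume = 1 mL × 20/C, where C is the dilution-corrected concentration in ng/mL. Expect roughly 0.2 mL.

Why does it last? Most likely this serum has little cGAMP-degrading activity. Whether that traces to charcoal stripping, the source lot or other processing is unsettled. You needn't resolve that to proceed, but don't treat "stripped" on a label as a guarantee.

Run the same incubation in replicate wells lacking cells and inhibitor, with and without serum, and compare with time zero. Loss with serum alone means changing lots, while loss in both means checking your handling and ELISA. This tests suitability without explaining it. If neither drops beyond replicate noise, use that bottle, skip any protective inhibitor, and start at 1:50.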